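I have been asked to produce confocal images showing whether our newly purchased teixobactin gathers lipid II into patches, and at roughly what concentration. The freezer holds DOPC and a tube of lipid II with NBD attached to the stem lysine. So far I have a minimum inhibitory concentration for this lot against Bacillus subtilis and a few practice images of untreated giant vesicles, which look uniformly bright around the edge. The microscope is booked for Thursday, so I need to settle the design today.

My first question is whether this probe suits the compound. A dye on the lysine can conceal clustering when a ligand engages the pentapeptide. For such a ligand, or one whose contacts in membranes were unknown, I would want the dye at the distal end of the lipid tail. But this is teixobactin, whose binding has been characterised in membranes. It holds the pyrophosphate and first sugar and leaves the stem free. The tube in the freezer is therefore appropriate, and I have no reason to make another probe.

I will electroform DOPC vesicles with about 0.4 mol% of it in 300 mM sucrose. On Thursday I will add them to teixobactin in 300 mM glucose on BSA-coated slides, let them settle, and excite at 488 nm. My dilutions will run from below the inhibitory concentration to above it, with untreated vesicles from the same preparation imaged at identical settings.

I will report the lowest concentration at which patches appear, if they do. The caption will claim only lipid II clustering, since these pictures cannot establish how cells die.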